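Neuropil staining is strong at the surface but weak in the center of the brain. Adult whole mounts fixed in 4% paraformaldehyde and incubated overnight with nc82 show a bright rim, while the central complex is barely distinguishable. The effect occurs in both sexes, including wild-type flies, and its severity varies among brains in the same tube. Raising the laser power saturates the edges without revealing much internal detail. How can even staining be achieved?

This is most likely poor antibody penetration. The nc82 epitope is so abundant that the outer neuropil soaks up the antibody, and one night is often too short for it to reach the center.

For the next batch, I would do the following:

- Remove the tracheae and air sacs thoroughly, since they obstruct access and make brains float.
- Fix for 20 to 30 minutes at room temperature in fresh 4% paraformaldehyde. Overfixation slows penetration, so collect brains in cold PBS for up to 30 minutes and fix them together.
- Wash three times for 20 minutes in PBS with 0.5% Triton X-100, then block for an hour in 5% normal goat serum. Keep the Triton in the block and antibodies.
- Incubate in nc82 supernatant at about 1:30 for three days at 4°C, then in secondary at 1:250 to 1:500 for two to three days, washing well after each.
- Use about ten brains per 300 to 500 µl with gentle rotation. Clumping and unequal fixation times could both explain the variation within a tube.

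The other likely contributor is signal loss with depth. To tell them apart, look at one optical section through the middle of an existing stack. A bright ring around a dark center suggests penetration, whereas steady dimming away from the coverslip suggests optics. If unsure, mount a brain between two coverslips and image both sides, since optical dimming will follow the distance from the objective.

For optical loss, equilibrate overnight in Vectashield, use a glycerol or silicone objective if available, and increase laser power gradually with depth. Ethanol dehydration, xylene clearing and DPX mounting work better still, provided any fluorescent proteins are antibody labeled.

If the center stays weak, extend the primary to five days with a fresh change halfway, and try a Fab fragment secondary. Run a few brains with your old protocol alongside, and judge success by whether the ellipsoid body and fan-shaped body layers are distinct.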